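It is easy to misread the frequency where a protein droplet's elastic and viscous responses cross as revealing how quickly its network rearranges. That reading assumes one relaxation process. If a faster one contributes much viscosity, the inferred time comes out far too short.

Likewise, neutron reflection fits usually impose one structure on films made with different hydrogen isotopes. Yet deuterium may change what assembles beneath the surface, and insisting on identical coverage can distort the fitted polymer layer. In both cases, an untested assumption is paid for by whatever remains adjustable.

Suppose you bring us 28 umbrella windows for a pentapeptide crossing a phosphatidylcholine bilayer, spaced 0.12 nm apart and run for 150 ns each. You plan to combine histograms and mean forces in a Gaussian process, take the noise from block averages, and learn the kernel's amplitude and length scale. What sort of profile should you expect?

Your plan also dictates one quantity while fitting others, which must then cover anything omitted. Block-averaged noise, like the single relaxation or the shared coverage, may leave something out: here, numerical error and mismatch between kernel and data. The length scale can shrink to chase those residuals, producing ripples that you might mistake for binding sites.

We advise inferring the noise together with the kernel, however good your block averages are. Use one unknown variance for all histogram free energies and another for all mean forces, with broad priors on their logarithms that reach well above sampling error. Sample all four parameters and average the predicted profiles. Keep the block averages for comparison, expecting the inferred noise to exceed them.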